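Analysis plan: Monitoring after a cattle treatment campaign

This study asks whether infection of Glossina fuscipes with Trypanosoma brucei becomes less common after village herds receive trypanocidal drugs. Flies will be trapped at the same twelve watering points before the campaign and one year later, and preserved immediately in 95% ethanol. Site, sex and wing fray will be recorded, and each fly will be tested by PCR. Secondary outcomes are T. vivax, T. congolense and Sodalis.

Specimen. All outcomes will be measured in DNA from the head plus proboscis, severed with an unused blade. Abdomens will be stored separately because they reportedly retain ingested trypanosome DNA for up to eight days, whereas heads lose it within 24 hours. Treating cattle should reduce the share of meals containing parasites, so whole-fly positivity could fall even if established fly infections were unchanged.

Assays. Each extract will undergo ITS1 PCR and Sodalis haemolysin PCR, with a tsetse PCR on negatives. No second tissue is required, since heads yield all four organisms. T. brucei can be present in several percent of heads, despite gland infection rates typically below 1% on dissection.

Model. Each trypanosome species will have its own logistic regression on survey round, Sodalis status, sex, wing fray age and site.

Limitations. Head positivity is an indirect measure that includes some very recent meals, omits infections restricted to the midgut and does not demonstrate infectiousness. The detection windows rest on preliminary work. We will examine paired abdomens from a random subset in each round, classing abdomen-only positives as possible residue or immature infection.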